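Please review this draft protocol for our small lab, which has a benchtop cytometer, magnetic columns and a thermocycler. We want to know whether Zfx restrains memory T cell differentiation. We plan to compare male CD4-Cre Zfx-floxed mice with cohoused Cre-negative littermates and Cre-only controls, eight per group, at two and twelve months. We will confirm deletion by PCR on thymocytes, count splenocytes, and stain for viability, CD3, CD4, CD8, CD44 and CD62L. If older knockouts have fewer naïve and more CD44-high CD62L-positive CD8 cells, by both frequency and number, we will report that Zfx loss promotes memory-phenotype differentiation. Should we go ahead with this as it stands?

Your controls deal with several concerns. Cohoused littermates limit differences in microbial exposure, Cre-only mice cover Cre toxicity, and absolute counts distinguish a real increase from a proportional shift. CD4-Cre acts at the double-positive stage, so it reaches CD8 cells, and your males have only one X-linked Zfx allele to delete.

The difficulty is using thymocyte PCR to vouch for spleen cells a year later. That works when deleted and undeleted cells survive and divide about equally after leaving the thymus. As I recall, Zfx supports self-renewal and survival in stem cells and lymphocytes, and your predicted loss of naïve cells would itself be compatible with a survival defect. In that case, the few cells that escape deletion would have months to expand into the vacant space. CD8 cells undergoing such homeostatic proliferation become CD44-high and CD62L-positive, exactly the phenotype you plan to score.

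You could therefore see fewer naïve cells, more memory-phenotype cells by both frequency and number, and nearly complete thymic deletion, even though the accumulating cells still carry Zfx. Neither control group would reveal this, because neither has a disadvantaged population for escapees to replace. A stronger effect at twelve months than at two also fits both explanations. You might then report that Zfx restrains a population that actually needs it.

That risk is serious enough that I would not proceed as written. At both ages, use your columns to isolate untouched splenic CD8 cells, separate them into CD44-enriched and CD44-depleted fractions, and confirm purity on the cytometer. Run PCR for the floxed and deleted alleles in each fraction, alongside known DNA mixtures. If the memory-phenotype fraction is enriched for the intact allele, the result points to escapee outgrowth. If it is overwhelmingly deleted, report that Zfx-deficient memory-phenotype cells accumulate, but hold back the differentiation claim, particularly if total T cell numbers are low, since lymphopenia can drive that conversion in deleted cells too.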